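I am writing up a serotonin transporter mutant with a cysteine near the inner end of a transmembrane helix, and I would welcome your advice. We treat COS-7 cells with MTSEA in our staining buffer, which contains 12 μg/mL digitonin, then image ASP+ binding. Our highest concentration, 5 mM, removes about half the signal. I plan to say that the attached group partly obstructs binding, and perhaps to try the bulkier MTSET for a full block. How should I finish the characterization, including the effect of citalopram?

Hold off on partial obstruction. You would see the same signal if half your transporters were fully blocked and the rest unmodified. A staining buffer may open the membrane too little for this reaction, even with 5 mM of a reagent described as permeant. MTSET will not settle the question, because that larger reagent can fail to inhibit even in permeabilized cells.

Start by fixing the measurement. Use 10 μM ASP+, quantify only the cell outline, and subtract what remains with 10 μM fluoxetine. Transport is unsuitable because permeabilization destroys uptake.

Then do the decisive experiment. Prepare digitonin at 0, 12, 18, 25, 32 and 40 μg/mL. At each level, apply MTSEA from 1 μM to 5 mM for five minutes, wash, and image. Normalize to wells that received identical digitonin and no MTSEA. Curves that deepen with detergent show that access was limiting, and your half block could become a complete one.

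Adopt the lowest level that produces the deepest inhibition while leaving good binding in the reagent-free wells. Check that APP+ accumulation is nearly gone there and that ASP+ still marks the membrane. Doses near 25 μg/mL have only narrow support, from HeLa cells, so yours may differ. Return to a partial effect only if inhibition levels off along both concentration axes.

With that settled, run the construct without your cysteine under the same conditions. Compare rates, since it may lose some binding at high MTSEA. A background hundreds of times slower can be ignored. Obtain each rate constant from k = ln(2)/(t × IC50), entering t in seconds and IC50 in mol/L.

Finally, add citalopram during the MTSEA step only, and wash it out thoroughly into the common assay buffer. Expect roughly twofold to threefold slowing if your site reports closure of the cytoplasmic pathway. Serotonin with NaCl should speed the reaction. None of this places the residue in the binding site.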